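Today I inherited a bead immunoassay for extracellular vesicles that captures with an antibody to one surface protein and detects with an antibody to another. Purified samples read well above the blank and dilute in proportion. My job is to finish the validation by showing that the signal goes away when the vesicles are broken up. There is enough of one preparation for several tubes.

What has to happen for this signal to disappear? The two proteins must end up on separate objects. Merely opening the membrane won't ensure that. Tween-20, even at 15%, can give two to three times the untreated reading, probably because the fragments still carry both markers. I could end up rejecting a sound assay over that result. A quick burst of sonication isn't dependable either.

I'll therefore plan on about 20 minutes of sonication, with cooling and no added detergent. As this sonicator is new to me, matched aliquots will get 0, 5, 10, 20 or 30 minutes, then go on the plate at equal input with a blank. Using average enzymes per bead, the fraction left is (treated − blank)/(untreated − blank). I want the shortest treatment where that flattens out near zero.

Lost signal could also mean damaged antigens, so I'll try to measure each protein separately. Support for this approach is narrow, which makes the time course my real test for these markers.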